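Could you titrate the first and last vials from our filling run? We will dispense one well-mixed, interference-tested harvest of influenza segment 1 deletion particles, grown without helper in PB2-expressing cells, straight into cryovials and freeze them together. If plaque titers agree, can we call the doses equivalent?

You are using a count to stand for activity, which can mislead if the share of working particles differs between samples. Separately grown batches can differ that way, because cellular PB2 makes the interfering segment unnecessary. Very low production multiplicity can then preserve titers while depleting interfering RNA and weakening suppression over tenfold, probably as particles lacking the segment multiply.

For that difference to arise, the samples need separate rounds of growth. Yours come from one mixed harvest and never meet a cell during filling, so they share the same proportion of carriers. We will do routine replicate plaque assays, and if the titers agree, you can call the doses equivalent within assay precision.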